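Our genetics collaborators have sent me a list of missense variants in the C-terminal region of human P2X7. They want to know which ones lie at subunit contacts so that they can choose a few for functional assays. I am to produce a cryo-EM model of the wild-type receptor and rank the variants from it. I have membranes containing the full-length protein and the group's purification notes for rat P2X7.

Working backward, I cannot rank contacts without placing side chains, and these side chains are all cytoplasmic. That is the region human P2X7 loses from its maps when extracted with too little cholesteryl hemisuccinate (CHS). The rat recipe's 8 mM could give me respectable extracellular and transmembrane domains with none of the variant sites visible. Worse, I might tell the geneticists that their residues lie in a naturally disordered tail.

I will therefore raise CHS to about 17 mM during solubilization and hold dodecyl maltoside at 40 mM. Per milliliter of extract, that means 10.3 mg CHS Tris salt and 20.4 mg detergent, dissolved by sonication. The later buffers need no extra sterol.

Because the evidence for that concentration is only qualitative, I will classify a pilot dataset in 3D and see what proportion of particles have the cap, anchor and ballast. If many lack them, I will exclude proteolysis on a gel and then revisit CHS. I will rank only variants supported by clear density and mark the others as unresolved.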